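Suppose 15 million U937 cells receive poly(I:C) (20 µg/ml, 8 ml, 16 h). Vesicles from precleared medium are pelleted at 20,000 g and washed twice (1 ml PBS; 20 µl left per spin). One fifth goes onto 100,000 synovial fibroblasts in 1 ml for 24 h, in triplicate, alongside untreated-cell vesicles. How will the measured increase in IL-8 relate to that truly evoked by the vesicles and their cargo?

A 20,000 g spin pellets larger vesicles together with whatever is inside them or bound to their surfaces. Dissolved poly(I:C) and cytokines sediment far too slowly to collect in an ordinary vesicle spin, so they carry over mainly in the liquid left above the pellet. Adding 1 ml of PBS to that 20 µl dilutes them about 50-fold at each wash.

Synovial fibroblasts can respond directly to both poly(I:C) and monocyte cytokines, so it is worth working out whether enough remains to raise IL-8. The culture starts with 160 µg of poly(I:C). Even if all of it stays dissolved, the first 20 µl residue holds only 400 ng. One wash leaves about 8 ng, and the second about 0.16 ng. Putting one fifth of that into 1 ml gives roughly 0.03 ng/ml, some 600,000-fold below the starting concentration. Fibroblasts are usually stimulated with free poly(I:C) at hundreds of nanograms to micrograms per millilitre, so even washing ten times less effectively would leave far too little.

The same dilution applies to soluble U937 products. A generous 10 ng/ml of TNF or IL-1β in the conditioned medium would become about 0.02 pg/ml, well below an effective concentration. The untreated-cell vesicles would not control for either kind of carryover, but at these levels they do not need to.

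Poly(I:C) that stays bound to or enclosed in the vesicles escapes this dilution and may well stimulate the fibroblasts. That material is cargo, however, and belongs to the effect being measured.

The measured increase in IL-8 will therefore match the increase evoked by the vesicles and their cargo, within ordinary experimental error. Any excess over the untreated-cell vesicles reflects a treatment-induced change in the number of vesicles, what they carry, or both.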